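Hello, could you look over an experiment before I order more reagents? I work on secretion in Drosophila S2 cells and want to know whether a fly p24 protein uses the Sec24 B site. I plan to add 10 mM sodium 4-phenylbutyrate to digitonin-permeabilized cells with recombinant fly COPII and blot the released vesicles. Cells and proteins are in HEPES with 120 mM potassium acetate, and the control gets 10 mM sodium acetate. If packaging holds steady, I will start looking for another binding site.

Change the anion first, or a negative result will be hard to interpret. Acetate can bind the same B-site arginines as export signals and your weakly binding drug. At more than tenfold excess, it could partly block the control and mask inhibition.

1. Run reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. This recipe comes from mammalian cells, so confirm that yours bud in it.
2. Permeabilize as usual, then wash and resuspend in that buffer. Exchange your coat proteins into chloride too.
3. Replace the sodium acetate control with NaCl, and titrate the drug around 10 mM.
4. Include a B-site mutant for complete blockade and a coat-free reaction for background.
5. Correct for vesicle yield by dividing p24's treated/control ratio by the mean ratio of several B-site-independent cargoes.

How strongly acetate interferes is not established. To find out in fly cells, test both anions at equal ionic strength, with and without drug.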